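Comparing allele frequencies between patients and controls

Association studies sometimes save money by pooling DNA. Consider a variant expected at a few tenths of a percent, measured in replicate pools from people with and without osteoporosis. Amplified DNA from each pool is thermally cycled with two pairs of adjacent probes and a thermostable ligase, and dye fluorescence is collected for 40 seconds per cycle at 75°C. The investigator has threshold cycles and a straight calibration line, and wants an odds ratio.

An odds ratio requires both frequencies to lie above the quantification limit. Background that inflates both estimates tends to pull the ratio towards one, and straight calibration does not exclude it.

The collection hold is an easily missed source. Even 5–10°C above predicted probe Tms, it seems to act as a second ligation step, creating amplifiable product without the variant. An additional ten seconds may raise the limits about threefold.

Therefore, reduce the hold to the instrument's reliable minimum before remeasuring the pools. On each strand, pair a probe melting at 65–67°C with one at 69–70°C, and start with about 6 seconds of ligation at 54°C.

Because this guidance rests on little evidence, compare timings locally. For each, fit standards to Ct = a + b × log10(frequency) and obtain the mean m and standard deviation s of about 25 non-carrier Cts. Choose the timing that minimises the quantification limit, 10^((m − 10s − a)/b), and verify it on known genomic mixtures.

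If patient frequency p and control frequency q, expressed as proportions, both clear that limit, report p(1 − q)/[q(1 − p)].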